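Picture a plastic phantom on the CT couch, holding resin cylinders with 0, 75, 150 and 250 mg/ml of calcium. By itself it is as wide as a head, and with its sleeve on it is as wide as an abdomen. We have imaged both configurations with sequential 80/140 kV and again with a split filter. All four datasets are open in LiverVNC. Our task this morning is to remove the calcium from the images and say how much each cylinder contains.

Most people enter a calcium ratio and trust the software to handle size. Unfortunately, the software handles size as though you had given it iodine measured in a head. Calcium is less sensitive to size than iodine, so it gets too much correction.

Too much in which direction? You cannot answer that by saying that beams harden. When the sleeve goes on, the ratio can rise for the sequential pair and fall for the split filter, on the very same machine. You have to measure it.

Write this down: calculated concentration divided by true concentration is about (R_true − 1)/(R_effective − 1), where R_effective is the ratio after the software's adjustment. In the sequential abdomen, the bottom of that fraction is too big. You recover about four fifths of the calcium, and the cylinders remain visible. In the split-filter abdomen, the bottom appears to shrink towards zero or change sign, so cylinders can hit the floor or the ceiling of the HU scale. And if you supply an abdominal ratio to help, you have allowed for size twice.

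Here is what you do instead. First, take the dataset matching the size and technique you care about. Second, plot the cylinders' low-energy HU vertically and high-energy HU horizontally, and enter the slope. Fit the other size too, so you know the trend. Third, and above all, turn the iodine beam-hardening correction off. Fourth, choose fat and resin as your bases, because resin is the background. Fifth, build a line relating enhancement HU to concentration for every size and technique. Sixth, compare the virtual non-contrast readings with the calcium-free cylinder. If they rise with concentration, your ratio is too large, and if they sink, it is too small.

Extra dose cannot substitute for these steps, because the error is systematic. Remember too that our knowledge rests on one scanner and software version. With tin filtration or another package, measure both direction and magnitude again.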